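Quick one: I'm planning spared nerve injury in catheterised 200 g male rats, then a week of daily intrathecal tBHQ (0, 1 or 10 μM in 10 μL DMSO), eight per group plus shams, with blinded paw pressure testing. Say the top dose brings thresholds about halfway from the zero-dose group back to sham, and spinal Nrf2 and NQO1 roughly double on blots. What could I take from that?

tBHQ acts through Keap1 to spare Nrf2 from degradation, and Nrf2 then induces genes such as NQO1. A doubling of both is therefore good evidence that you've engaged that pathway in the cord.

Daily DMSO can affect nerves and scavenge radicals, but your zero-dose rats get the same 10 μL through the same kind of catheter on the same schedule. Its effects are already in your comparison baseline, so solvent alone can't account for the difference between doses.

Provided the differences hold up against the scatter among your eight rats per group, you could conclude that intrathecal tBHQ partly relieves mechanical hypersensitivity in male rats after this injury, recovering about half the deficit relative to vehicle, while activating spinal Nrf2 signalling. An intermediate response at 1 μM would support dose dependence. The result fits Nrf2 mediating the relief, and to make that causal claim you would next test whether Nrf2 knockdown or inhibition removes the benefit.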